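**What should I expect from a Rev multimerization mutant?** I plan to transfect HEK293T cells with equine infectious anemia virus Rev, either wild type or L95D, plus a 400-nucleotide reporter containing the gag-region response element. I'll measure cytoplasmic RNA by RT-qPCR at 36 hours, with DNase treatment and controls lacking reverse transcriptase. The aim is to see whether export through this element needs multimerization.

**Best answer**

Most people will warn you about plasmid DNA contaminating the qPCR, but your digestion and controls already deal with that.

I'd look harder at the assumption that your intervention removes only what you are asking about. When one component serves two purposes, disturbing it can defeat both, and you overrate whichever you had in mind. Spore researchers meet this when they mop up calcium to test its role as a germination signal. Germination stops, but probably because a separate requirement for trace calcium is no longer met.

Your residue also serves two purposes. Although it lies far from the known nuclear localization signal, L95D disrupts nuclear localization as well as self-association. Expect export close to the no-Rev background. You would read that as a strict need for multimerization, although a transcript this short tolerates poor multimerization well.

Put an SV40 nuclear localization signal on the C-terminus of full-length L95D, just before the stop codon. That should recover some export without restoring self-association, though probably not to wild-type levels. Or use E109K, which reaches the nucleus unaided but retains some self-association, and expect roughly full activity. Confirm localization by staining, and include wells without Rev.

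Report the answer for your 400-nucleotide RNA only. Longer transcripts tend to be more demanding, and with this same element E109K is impaired at about 1,200 nucleotides.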